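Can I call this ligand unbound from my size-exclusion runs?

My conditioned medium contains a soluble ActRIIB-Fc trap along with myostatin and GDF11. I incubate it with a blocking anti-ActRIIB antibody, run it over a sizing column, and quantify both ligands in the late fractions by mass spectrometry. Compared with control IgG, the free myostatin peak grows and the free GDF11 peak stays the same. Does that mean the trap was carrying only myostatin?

A free peak grows by roughly the bound pool multiplied by the fraction released, and one antibody can release different ligands very unequally, even from a shared site. Your GDF11 could still be eluting with the trap.

Bind each ligand to immobilized trap first. Then add your antibody or isotype IgG at your working concentration, with ligand held constant. Wash, quantify retained ligand, and calculate release as 1 − (antibody signal / isotype signal), subtracting background from both. If GDF11 stays put, its unchanged peak settles nothing, and you should look for it in the complex fractions.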